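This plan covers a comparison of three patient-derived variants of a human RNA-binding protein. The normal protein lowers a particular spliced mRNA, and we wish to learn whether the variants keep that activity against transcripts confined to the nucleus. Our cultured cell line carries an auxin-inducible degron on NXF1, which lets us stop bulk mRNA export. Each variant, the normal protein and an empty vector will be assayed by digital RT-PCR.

The analysis requires an empty-vector sample with plenty of mature target left to lose. Removing NXF1 may by itself expose that RNA to the nuclear exosome, pushing every sample towards the floor and making defective variants resemble normal protein.

We will therefore pair the block with depletion of EXOSC10, the human Rrp6, following the logic of yeast mex67-5 rrp6Δ. Untreated and singly depleted cells will run in parallel.

Before variants are tested, an empty-vector pilot will identify the first time when pre-existing cytoplasmic RNA is mostly gone and spliced signal remains ample. The old fraction is roughly 2^(−t/h), for time t and half-life h.

Activity will be 1 − S(variant)/S(empty vector), with S denoting reference-normalised spliced RNA under identical treatment. Pre-auxin activity will be reported too.

Results in yeast differ among labs, and human cells may rely on other nucleases. Variants will be classified only after we confirm nuclear retention, an adequate control signal and repression by the normal protein. If the target stays abundant with auxin alone, EXOSC10 depletion will be dropped.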